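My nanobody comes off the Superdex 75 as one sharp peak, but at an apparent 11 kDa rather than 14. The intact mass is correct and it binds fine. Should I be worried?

No, that's normal for a nanobody. A single sharp peak, the correct intact mass and good binding are what you want from a prep, so go ahead and use it.

Size exclusion reports how a protein travels through the column relative to the standards, which is only a rough guide to its mass. Nanobodies are compact, and many also interact weakly with the resin, often through exposed aromatic residues in their binding loops. Both make them elute a little late and look smaller than they are. An apparent 11 kDa for a 14 kDa protein is within the ordinary error of a calibration curve anyway, and some perfectly good nanobodies come off much later than yours.

The main alternative explanation would be proteolytic clipping, and your intact mass has ruled that out. A dimer or aggregate would normally elute earlier, so there's no hint of those either.

There's no need to change the buffer or run anything extra. Pool the peak, measure the concentration by A280 with the calculated extinction coefficient, and use the true mass for molarity, since using 11 kDa would overstate it by about 27%. Snap-freeze small aliquots for storage at −80 °C and keep a working tube in the fridge. If you concentrate it first, choose a 3 kDa cutoff, as nanobodies can leak through 10 kDa membranes.

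For your next prep, note the elution volume along with the column and buffer, because this clone's own trace is a better reference than the standards. A new early peak, a growing shoulder or a marked drop in recovery would be worth following up, but the same sharp peak at 11 kDa just means you've made the same good protein again.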